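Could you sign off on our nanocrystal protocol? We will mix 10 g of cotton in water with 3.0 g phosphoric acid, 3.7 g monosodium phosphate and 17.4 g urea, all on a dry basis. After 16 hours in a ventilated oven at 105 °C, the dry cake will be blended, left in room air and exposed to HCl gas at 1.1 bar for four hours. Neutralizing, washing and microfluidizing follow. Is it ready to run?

Your first wash comes after the acid, which leaves the oven solely responsible for clearing excess reagent. Evaporation and decomposition run at different speeds, so a solid can lose all its water while still holding plenty that could react in the following step.

Here the slow process is the breakdown of urea. At 105 °C it takes around 36 hours, and its labile products keep decomposing until about 55. At 16 hours you will probably have more than half the urea left. Cotton in that state goes black almost on contact with HCl gas at room temperature, however white it looks, and washing won't bring it back. The residues appear to be responsible, though the mechanism is unknown.

So change the cure before you run it. Book the oven for about 72 hours, tare the dish, and plot the cake's mass against time. Your 34.1 g of dry solids should approach 16.7 g, plus a little retained ammonia. Continue past the straight part of the plot and stop when it is nearly flat, since indefinite heating acidifies and browns the material. A slightly brown surface is acceptable. Expose a pinch to the gas first, and return the remainder to the oven if that pinch blackens.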